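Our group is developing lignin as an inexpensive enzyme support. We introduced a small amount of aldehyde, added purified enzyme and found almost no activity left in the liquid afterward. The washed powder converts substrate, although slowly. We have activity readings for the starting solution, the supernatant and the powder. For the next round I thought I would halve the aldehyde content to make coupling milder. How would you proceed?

Readings like these arise when a support captures nearly all the enzyme but leaves little of it working. Lignin can do this without any aldehydes, probably by unfolding protein against its hydrophobic surface. Halving the functionalization would leave more of that surface bare and could make matters much worse.

Go up to about 1.5 mmol/g instead. Run your present powder alongside it, matching contact time and protein loading, since this trend has not been established across many enzymes. Also quench some support with sodium borohydride, rinse it and offer it enzyme. Whatever sticks there is held noncovalently.

Choose by activity per gram of washed powder, and use two ratios for diagnosis. Yield is (offered activity − supernatant activity) / offered activity. Recovery is bound specific activity / free specific activity.

When high yield and poor recovery accompany heavy binding to the quenched sample, cover the backbone with something hydrophilic. Polyethyleneimine gives ionic binding, while grafted glucosamine oxidized with periodate keeps the attachment covalent. If recovery stays negligible after coating, change supports.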